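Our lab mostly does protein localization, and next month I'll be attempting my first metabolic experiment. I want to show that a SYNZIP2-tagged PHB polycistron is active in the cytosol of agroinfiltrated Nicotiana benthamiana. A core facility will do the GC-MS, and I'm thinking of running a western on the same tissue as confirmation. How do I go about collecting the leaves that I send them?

The main change from your localization work is the date. Days 3–5 are right for seeing fluorescent proteins, but PHB can be undetectable then from an active pathway. The evidence there is sparse, so send the core a day-5 sample as well as the main one.

Outline the infiltrated areas on mature leaves at day 0. On day 5, prepare the Agrobacterium mixture exactly as before, P19 included, and infiltrate those areas a second time. On day 13, cut them out and weigh 20–250 mg per sample. This procedure gives enough polymer to quantify. Whether that is due to the longer wait, the second dose or both is unresolved, so follow it in full.

Send twice-infiltrated controls lacking the pathway, and ask for calibration against pure PHB. It isn't established how well leaves tolerate the treatment, so collect sooner if they are dying.

Your day-13 western may show nothing even when the tissue contains polymer. Call the construct active if GC-MS shows PHB above the controls, whatever the blot looks like.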